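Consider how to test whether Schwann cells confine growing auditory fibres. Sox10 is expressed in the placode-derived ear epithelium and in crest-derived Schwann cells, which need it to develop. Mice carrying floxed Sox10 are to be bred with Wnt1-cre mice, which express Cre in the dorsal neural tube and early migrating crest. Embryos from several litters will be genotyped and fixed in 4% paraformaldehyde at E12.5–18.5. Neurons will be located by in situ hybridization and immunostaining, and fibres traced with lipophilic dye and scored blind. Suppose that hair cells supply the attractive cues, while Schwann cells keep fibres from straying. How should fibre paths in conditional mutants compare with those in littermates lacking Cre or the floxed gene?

Let's list what separates our mutants from their littermates besides Schwann cells. First, could Cre remove Sox10 from the sensory epithelium? That error wouldn't cancel, since controls keep Sox10 there. But we would need substantial recombination in the organ of Corti to disrupt its attractive cues. It is overwhelmingly placodal, as are the auditory neurons, so any scattered Cre-lineage cells should leave the target essentially intact.

Next, our mutants also lose crest-derived melanocytes. Their main job in the stria is to support the endocochlear potential, which develops after birth, too late to explain embryonic paths. The Cre transgene itself is unmatched in some controls, but its known side effects centre on the midbrain, and Cre-positive littermates without the floxed gene cover that.

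Finally, neurons lacking glia may settle in the wrong place, changing where fibres start. That is still a consequence of Schwann cell loss, and our neuronal staining will reveal it.

So we expect mutant fibres still to grow towards and reach the hair cell region, but by looser, disorganised routes, with some straying or overshooting towards the lateral wall, increasingly clearly by E16.5–18.5. Both kinds of control should show orderly radial bundles ending in the organ of Corti.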